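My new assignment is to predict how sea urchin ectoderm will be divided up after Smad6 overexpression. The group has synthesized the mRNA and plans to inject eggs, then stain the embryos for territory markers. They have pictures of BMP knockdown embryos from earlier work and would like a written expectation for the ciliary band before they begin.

Nobody has told me the concentration, and my answer depends on it. Copying the knockdown pictures assumes that Nodal keeps excluding ciliary band fate from the ventral side, yet enough Smad6 disables that response too.

I will therefore write a conditional prediction. For Paracentrotus lividus, less than about 180 µg/ml should extend onecut/hnf6 dorsally, and more than about 220 µg/ml should extend it over all the ectoderm. I cannot call the gap. These are rough staining thresholds from a single species, so we need a dilution series covering both ranges with our own mRNA and animals.

At each concentration, I want in situs for chordin at swimming blastula, plus msx and onecut/hnf6 at gastrula. Chordin decides the matter because Nodal activates it directly, whereas msx fails when either signal is lost. Where chordin stays and msx goes, the group's BMP pictures are the right comparison. Where both go, I should be comparing with Nodal morphants. My first move is to ask what they intend to load into the needle.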